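**Identifying a band before quantifying it**

The LC3B gel assay is meant to measure how much of that protein has become attached to lipid, which makes it run faster. In purified reactions, however, a soluble intermediate can run equally fast, and counting the whole band exaggerates the yield.

Blots for amyloid oligomers face a similar risk. Mice making mutant human tau can give a band of almost the oligomer's size without any human amyloid, possibly through antibody cross-reaction. Both assays can credit one molecule with another's signal.

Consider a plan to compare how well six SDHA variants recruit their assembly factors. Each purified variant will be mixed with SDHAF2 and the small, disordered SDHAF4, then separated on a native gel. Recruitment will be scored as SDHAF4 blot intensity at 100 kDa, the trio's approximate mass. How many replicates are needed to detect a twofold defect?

The score presumes that one location holds one species, and any second occupant adds a bias that repetition preserves. The counterpart of the soluble intermediate is an SDHAF4 self-oligomer, which can migrate with SDHA–SDHAF2. Unlike lipidated LC3B, though, the desired product may be elsewhere altogether, near 150 kDa, probably because of disorder. A variant that recruits no SDHAF4 could score as normal.

Replicate numbers must therefore await a pilot, particularly since reported migrations conflict. Run every component alone at several concentrations beside verified, chilled SDHA–SDHAF2, SDHA–SDHAF4 and ternary complexes. (Standards for membrane proteins must also share the sample's detergent and lipid.) Blot entire lanes for all three proteins. If bound SDHAF4 runs near 150 kDa, assign the lower band provisionally to SDHA–SDHAF2 plus separate oligomers, and calculate replicates from the variability of the upper one.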